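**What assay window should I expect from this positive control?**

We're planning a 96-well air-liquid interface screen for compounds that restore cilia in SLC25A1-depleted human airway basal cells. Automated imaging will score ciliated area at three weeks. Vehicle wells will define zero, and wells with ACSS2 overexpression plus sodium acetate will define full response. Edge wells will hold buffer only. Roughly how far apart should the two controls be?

**Best answer**

Your upper anchor assumes that a cell deprived of one production line will accept the same product from another. Cells don't always do so. The likely reason is that the two lines stock functionally different pools, so abundance overall says little about what reaches a given task.

In your plates, the lost line is citrate export followed by ACLY cleavage, the substitute is ACSS2, and the task is becoming ciliated. The window may therefore be absent. If the anchor falls below vehicle, your normalisation will reverse sign, and harmful compounds will rank as hits.

That reversal is what I'd expect. Acetate-derived acetyl-CoA doesn't stand in for the citrate-derived supply in these cells, and the bypass drives ciliation below knockdown alone even though ACSS2 elevates the total. That direction is a known property of this system, and its size needs measuring in your hands.

Define full response with non-targeting control cells. For a metabolic positive control, give the depleted cells SLC13A5, the plasma membrane citrate transporter that they barely express, together with citrate. Include transporter-only wells, which should stay near vehicle, and check that citrate accumulates in the supplemented cells. Rescue is only partial, so measure that separation on a pilot plate before committing the library.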